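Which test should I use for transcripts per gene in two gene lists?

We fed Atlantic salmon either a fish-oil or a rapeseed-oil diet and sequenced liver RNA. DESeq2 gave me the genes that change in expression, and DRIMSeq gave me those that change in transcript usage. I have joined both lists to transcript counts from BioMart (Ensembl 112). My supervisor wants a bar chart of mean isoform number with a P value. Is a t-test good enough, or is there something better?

**Accepted answer**

Look at the largest value in your count column before picking a test. In the Ensembl 112 salmon annotation, genes top out at ten transcripts. That looks like a technical cap, although the cause hasn't been established. Both your bars and a t-test would treat "at least ten" as exactly ten.

Under a cap, a mean falls short by p × e, with p the share of genes at the cap and e their average number of omitted isoforms. If, hypothetically, a fifth of a list were capped and each lacked three, its mean would be 0.6 too low. You can measure p but not e, and real gaps between lists usually get compressed.

Here is what I would do.

1. **Start from everything.** Download the unfiltered annotation and tally how many genes have each number of unique transcripts.
2. **Examine the upper end.** A sudden stop is the warning, especially with a bump in the last category. Cross-check those genes in RefSeq or long-read data if possible. Repeat this for any other species or release, and exclude nothing if the tail tapers to a few lone values.
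3. **Plot histograms.** Finish the axis with a bin marked "10 (possibly more)".
4. **Pick a fair background.** For usage hits, take the genes DRIMSeq actually tested. Single-isoform genes could never qualify, which by itself tends to lift that list above your DESeq2 list.
5. **Print p for every set** on the figure.
6. **Average only genes below ten,** in the background too. These means describe that subset alone. They are even lower than before, and nobody should read them as bias-corrected. Don't remove anything from DESeq2 or DRIMSeq.
7. **Test twice.** Use a Wilcoxon statistic with labels permuted within expression strata, once omitting the tens and once keeping them as a tied top category. If the verdict flips, report that it hinges on the uncertain counts.

Either way, you are comparing annotation entries, which may differ from what liver really transcribes.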